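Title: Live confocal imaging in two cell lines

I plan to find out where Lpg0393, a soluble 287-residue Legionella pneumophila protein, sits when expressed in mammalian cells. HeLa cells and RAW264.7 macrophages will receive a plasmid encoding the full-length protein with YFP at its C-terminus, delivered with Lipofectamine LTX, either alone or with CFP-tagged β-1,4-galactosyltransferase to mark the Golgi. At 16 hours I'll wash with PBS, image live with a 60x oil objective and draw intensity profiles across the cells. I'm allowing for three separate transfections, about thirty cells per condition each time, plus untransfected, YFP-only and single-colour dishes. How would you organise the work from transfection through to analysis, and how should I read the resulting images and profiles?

Let's start with what could mislead us. YFP could mask a C-terminal targeting signal, but that matters mainly for motifs needing a free end, such as a prenylation site, and nothing given suggests one. Legionella effectors often carry C-terminal secretion signals, but transfection bypasses secretion. An N-terminal fusion is therefore optional confirmation. Overexpression could also swamp a local pool, so we'll favour dim to moderate cells.

We seed glass-bottomed dishes a day ahead, with extra RAW264.7 dishes because they transfect poorly, and transfect all conditions together. At 16 hours we wash and image in warm medium. Untransfected cells set background, and single-colour dishes check bleed-through. We then scan CFP and YFP sequentially with fixed, unsaturated settings.

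The plan is sound as it stands. We draw profiles through the Golgi marker, cytoplasm and nucleus, calculate each cell's background-subtracted Golgi-to-cytoplasm YFP ratio, and summarise by transfection and cell line. Coincident peaks, with a ratio above YFP alone, indicate Golgi-region enrichment. Puncta elsewhere suggest another compartment needing its own marker, while an even signal indicates a mainly cytosolic protein. A matching pattern without the marker shows that co-expression didn't cause it. Our conclusion applies to the expressed fusion in uninfected cells.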